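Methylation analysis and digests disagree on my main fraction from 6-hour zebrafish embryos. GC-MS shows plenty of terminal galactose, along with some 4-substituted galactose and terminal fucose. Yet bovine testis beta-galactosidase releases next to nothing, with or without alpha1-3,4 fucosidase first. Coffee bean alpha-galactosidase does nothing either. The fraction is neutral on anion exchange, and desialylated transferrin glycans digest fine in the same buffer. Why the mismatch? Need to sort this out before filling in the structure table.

Both results are probably right. Early zebrafish embryos carry Lewis x antennae capped with an extra beta1-4 galactose, which would explain your terminal and 4-substituted galactose. That cap resists the testis enzyme and blocks the fucosidase, and transferrin only tests cleavage of galactose from GlcNAc.

1. Try Streptococcus pneumoniae beta1-4 galactosidase overnight at 37 °C and pH 6, then fucosidase, then galactosidase again, checking masses at each step. It may not cleave the cap, so include a known Galbeta1-4Gal control.
2. Look for 3,4-substituted GlcNAc in your GC-MS data, and for an antenna fragment with two hexoses, HexNAc and fucose by permethylated MS/MS.
3. If it still resists, defucosylate with mild acid and redigest, or use NMR if you have enough material.

Until then, enter terminal galactose as present and the beta1-4 cap as tentative, because methylation analysis can't distinguish alpha from beta.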